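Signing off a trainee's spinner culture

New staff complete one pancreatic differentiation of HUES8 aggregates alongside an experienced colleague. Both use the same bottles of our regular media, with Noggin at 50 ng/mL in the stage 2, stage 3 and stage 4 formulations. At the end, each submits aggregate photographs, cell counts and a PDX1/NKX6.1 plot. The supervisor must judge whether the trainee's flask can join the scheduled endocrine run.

1. Read the double-positive percentage in the normal way. It can overstate useful progenitors when BMP goes unblocked during patterning and an intestinal, CDX2-positive state develops inside that population. All three of our stage media contain Noggin, so that concern does not call for a larger antibody panel here.
2. Apply identical gates to both operators' samples. Otherwise, a difference in analysis could be mistaken for a difference in culture technique.
3. Check that the colleague's flask falls within the historical range. If both flasks are low, examine the shared cells and reagents before questioning the trainee's handling.
4. Review aggregate size and total cell recovery, because a good percentage can coexist with clumping or heavy losses during feeds.
5. Accept the trainee's flask if its marker percentage, appearance and recovery meet the usual standards. The exercise repeats a working protocol, so a separate pilot induction is unnecessary.
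6. Start the endocrine run on schedule and add its routine C-peptide/NKX6.1 result to the training file, which completes the record of the differentiation.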